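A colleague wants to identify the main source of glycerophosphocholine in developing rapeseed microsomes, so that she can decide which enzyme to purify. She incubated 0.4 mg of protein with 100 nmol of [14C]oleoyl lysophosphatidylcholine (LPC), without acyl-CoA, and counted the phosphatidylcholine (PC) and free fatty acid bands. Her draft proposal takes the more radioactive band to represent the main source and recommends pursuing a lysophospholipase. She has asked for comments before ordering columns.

The choice of enzyme should wait for a repeat at a lower dose. She added 250 nmol LPC per mg, whereas safflower microsomes, for comparison, hold only about 14 nmol/mg. A large excess can switch the main product from PC to free fatty acid, so her assay may have created the preference she proposes to investigate.

She should first isolate LPC from her own membranes by TLC and quantify its fatty acid methyl esters by gas chromatography against an internal standard. Multiplying nmol/mg by 0.4 mg gives the pool per tube, E. The added amount, A, should equal E or fall just below it, with hotter substrate if counts are low.

She should then sample over about 15 minutes at 30 °C, including doses of 0.5, 1, 2 and 5 times E. This series matters because the high-dose effect is poorly documented and rapeseed may behave differently.

Her counting also omits diacylglycerol (DAG), which oilseed membranes can make rapidly from new PC. To resolve it, she should run plates halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry them, and run them fully in heptane/diethyl ether/acetic acid (70:30:1).

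With T as PC plus DAG counts and H as fatty acid counts, transacylation's share of glycerophosphocholine production is (T/2)/(T/2 + H). The halving is needed because transacylation consumes two LPC molecules for each glycerophosphocholine released. It is therefore the larger source only when T exceeds 2H. For nanomoles, she should divide T/2 and H by the stock specific activity multiplied by A/(A + E), assuming added and native LPC react alike.

Finally, phospholipase A2 digestion should show similar labelling at both PC positions. About 90% at sn-1 would implicate residual acyl-CoA. Choline-labelled LPC should yield labelled PC and glycerophosphocholine, while labelled phosphocholine would suggest that phospholipase C supplies DAG.

Those results can guide her purification, although they cannot establish which route dominates in living seeds.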